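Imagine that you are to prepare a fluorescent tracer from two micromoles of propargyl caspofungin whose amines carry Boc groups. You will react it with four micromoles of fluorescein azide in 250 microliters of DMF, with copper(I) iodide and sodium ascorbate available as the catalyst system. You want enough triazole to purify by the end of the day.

Does Boc protection guarantee product?

No. This alkyne can still give no triazole when copper is used without a ligand.

What belongs in the first attempt?

Include 2,2′-bipyridine, which can turn that failure into a good yield. The best loadings are uncertain, but try 0.4 micromoles each of bipyridine and copper iodide, with 0.8 micromoles of ascorbate.

How do you confirm the benefit, given that labs report different outcomes?

Run a scaled-down copy lacking only bipyridine at the same temperature. Compare both by LC-MS after two to four hours, and adopt bipyridine if it gives more triazole.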